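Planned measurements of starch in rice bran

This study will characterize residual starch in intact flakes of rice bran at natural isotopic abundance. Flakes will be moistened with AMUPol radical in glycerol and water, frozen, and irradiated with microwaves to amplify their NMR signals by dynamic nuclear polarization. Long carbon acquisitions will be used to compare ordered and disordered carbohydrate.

We will first record carbon cross-polarization spectra of simply mixed flakes, changing only whether the microwaves are on. Enhancement will be the on/off intensity ratio at 99–105 ppm, which excludes glycerol. Previously frozen, dialyzed Aspergillus fumigatus mycelium shows no enhancement after mixing, but roughly thirtyfold after grinding in radical solution. Bran need not behave alike, but if it does, moistening alone would forfeit the gain. If enhancement is poor, we will grind matched flakes in the solution for 10–15 minutes and remeasure. Long acquisitions will use the least disruptive preparation giving adequate enhancement.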